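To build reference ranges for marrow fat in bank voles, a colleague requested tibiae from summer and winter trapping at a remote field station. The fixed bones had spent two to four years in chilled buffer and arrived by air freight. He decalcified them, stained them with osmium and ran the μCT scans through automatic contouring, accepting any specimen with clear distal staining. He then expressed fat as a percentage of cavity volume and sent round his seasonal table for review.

Reopen every scan and score the cortex as intact or ruptured before trusting the table. Do this with season concealed, contours switched off and the display adjusted to reveal the dim decalcified wall. Search the proximal shaft for a breach accompanied by absent or protruding marrow. A fine vascular canal is normal, and a weakly stained cavity may simply belong to a lean vole.

This matters because tibiae kept for years and flown can break open and lose proximal marrow while retaining distal fat. His acceptance rule would pass those bones, automatic contours could close over the hole, and his percentages would count drained space as fat-free marrow. The ranges would run low, and a seasonal difference could vanish or appear falsely.

Once the bones are scored, he should finish as follows.

1. List storage duration, shipment and processing batch for each specimen, and tally ruptures against these, season and sex.
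2. Divide the cavity at the tibia-fibula junction, starting the proximal part at the growth plate. With a common threshold, multiply stained voxels by voxel volume to obtain fat volume. Divide by marrow volume and multiply by 100 for the percentage.
3. Set ruptured bones beside intact ones of the same sex and season. Leakage should show as reduced proximal and total fat with comparable distal fat.
4. Rebuild the proximal and total ranges from intact specimens. Undamaged distal regions from the others can stay if that comparison justifies it. State how many bones support each region, and display the ruptured ones apart.
5. Where a season has no intact specimens, label its proximal and total figures as lower bounds, and do not read a null result as seasonal stability. There is no established correction factor.
6. If unfixed opposite tibiae were frozen, measure Adipoq and Fabp4 by qPCR, expecting only broad agreement.

Support for this damage pattern is thin and comes from mice, with neither storage nor flight proven responsible, so step 3 is his test of it in voles. New specimens are best processed early and scanned before they travel.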